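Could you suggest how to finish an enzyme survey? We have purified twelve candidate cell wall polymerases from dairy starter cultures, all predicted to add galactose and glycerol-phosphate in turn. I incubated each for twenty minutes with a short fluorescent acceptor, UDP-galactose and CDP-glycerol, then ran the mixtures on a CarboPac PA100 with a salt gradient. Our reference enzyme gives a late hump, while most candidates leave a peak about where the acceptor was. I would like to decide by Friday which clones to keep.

Keep them all until you have run a gel. Galactose pulls a short acceptor earlier on that column and glycerol-phosphate pushes it later, so your apparently unchanged peak could contain chains that have gained five or more repeats.

Repeat the reactions with 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor. More enzyme encourages chains that start without acceptor. Include your reference enzyme, plus no-enzyme, no-acceptor and single-donor controls.

Quench, add an equal volume of 2 M sucrose, and run a 25% polyacrylamide gel with untreated acceptor alongside. First check that known short products separate from it. Image the fluorescence, then stain with Alcian blue and silver. Staining is the established readout, but it can miss the shortest chains. Keep every clone giving an acceptor-dependent ladder or smear that differs from the acceptor and single-donor lanes.

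Save the column for single transfers, or for long polymer made overnight with a hundredfold donor excess. The cancellation is documented for only one polymer family, so inject your short standards too and see which lengths overlap.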